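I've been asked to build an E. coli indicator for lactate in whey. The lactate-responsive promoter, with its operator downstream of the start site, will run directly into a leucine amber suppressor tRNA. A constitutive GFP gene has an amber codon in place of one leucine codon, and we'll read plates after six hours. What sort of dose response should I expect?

Most people would ask whether GFP tolerates the inserted amino acid, but leucine is going back where leucine belongs, so the protein will be normal.

I'm less comfortable that part of the switch gets transcribed. Whenever an RNA needs exact ends, anything added has to come off again, and enzymes that handle natural precursors may not cope with an artificial one.

My tRNA will begin with a stretch of operator. My instinct is to leave that to RNase P, but with this promoter and suppressor the extension abolishes activity. Why the host's processing falls short is unresolved. So I should expect a flat line near background at every dose, and whey full of lactate would look as though it had none.

I can't drop the operator, because repression needs it. I'll follow it with a hammerhead ribozyme, which restores activity by cleaving immediately before the tRNA's first nucleotide. Its 5′ arm must pair with the first several tRNA bases, with no scar at the junction, and I'll finish with a processable trailer and a terminator. A native leader is tempting but untested. Before using any whey, I'll compare constructs with and without the ribozyme, induced and uninduced, beside a constitutive suppressor.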